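Can you remove most of something without your assay noticing? Silence a secreted factor in tumour cells, and their undiluted medium may stimulate blood vessel cells as strongly as ever. What remains, together with other signals, probably saturates the response, since dilution uncovers the difference.

Biochemists meet this when ranking variants of APC, a protein that promotes the tagging of β-catenin for destruction. With kinases fully active, so much is tagged without APC that good and poor variants look similar. Partly inhibiting one kinase separates them. Both assays, as usually run, are too easy to pass.

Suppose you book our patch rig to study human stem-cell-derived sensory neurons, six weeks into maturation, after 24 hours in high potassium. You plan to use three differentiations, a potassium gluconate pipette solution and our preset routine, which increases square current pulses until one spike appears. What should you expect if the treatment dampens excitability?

Our preset may also be too easy. Like undiluted medium or unrestrained kinase, a sudden pulse can let a weakened system succeed, probably by firing the cell before sodium channels inactivate. You might miss a real loss. In primary mouse and human sensory neurons, prolonged depolarization raises the firing threshold current, or rheobase, for slow ramps while often sparing that for steps. For your cells, this is a suspicion to test.

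Because your pulse is already the smallest that works, make the test harder by slowing its rise. Run steps and 1 s ramps on every cell, choosing a ramp ceiling below which most pilot controls fire. Count ramp failures as results wherever steps still evoke a spike, and compare both ramp rheobase and the fraction responding. Also extend the steps to four times rheobase, counting spikes at each multiple.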